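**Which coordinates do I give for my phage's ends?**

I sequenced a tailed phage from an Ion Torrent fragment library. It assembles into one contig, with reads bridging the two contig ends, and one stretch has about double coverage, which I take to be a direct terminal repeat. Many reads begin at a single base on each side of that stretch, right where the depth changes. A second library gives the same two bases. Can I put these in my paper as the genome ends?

**Best answer**

You can, if you call them approximate. Those bases mark where your library fragments end. If the outermost DNA was lost or poorly represented, the read starts and the depth change shift inward together, and a second library made the same way can repeat the shift. With Ion Torrent libraries, one end can be right while the other falls about 75 bp short. The evidence is limited and the cause unknown, so test your own phage.

For each end, design a primer inside the repeat, 150–250 bp from your candidate and facing outward. Sanger-sequence the virion DNA directly, reading well beyond the candidate. One repeat copy runs out while the other continues, so look for the signal dropping by about half at an extra, untemplated A. The base before that A is the terminus. Recalculate the repeat length from both confirmed ends.

Until then, report the length as a likely minimum and say that either end could lie roughly 75 bp further out. That figure is neither an upper limit nor a correction to add.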